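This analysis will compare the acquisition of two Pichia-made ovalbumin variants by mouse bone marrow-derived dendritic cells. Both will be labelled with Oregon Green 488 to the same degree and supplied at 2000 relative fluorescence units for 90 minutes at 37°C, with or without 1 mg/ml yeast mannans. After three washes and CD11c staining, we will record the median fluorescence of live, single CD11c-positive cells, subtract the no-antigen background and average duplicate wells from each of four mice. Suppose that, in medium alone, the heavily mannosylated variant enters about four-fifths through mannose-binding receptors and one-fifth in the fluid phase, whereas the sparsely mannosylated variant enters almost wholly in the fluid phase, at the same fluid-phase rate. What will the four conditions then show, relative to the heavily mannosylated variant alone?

Following the dye from the tube onwards, equal labelling and equal supplied fluorescence mean essentially equal protein concentrations, so the variants start level. Any residual free dye would add signal that mannan cannot block, but it would need to be a substantial contaminant to matter, which is unlikely after ordinary conjugate purification.

At the cell surface, mannan at 1 mg/ml should be in large excess and compete away most receptor binding. The displaced protein stays in the medium, where it remains available for fluid-phase uptake. The cells take up too little to deplete that supply, so blocking one route does not appreciably feed the other. Mannan could alter pinocytosis by stimulating the cells, but I would expect a modest effect over 90 minutes, and your sparsely mannosylated pair will reveal it directly.

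Inside, the two routes may deliver protein to compartments differing in acidity and proteolysis. Oregon Green has a pKa near 4.7, so it stays bright in endosomes and dims only partly in lysosomes, while labelled fragments largely remain cell-associated over this period. Some dimming or efflux could shift the ratio, but is unlikely to erase a fivefold difference. The washes remove free protein, any remaining surface-bound protein should be minor beside 90 minutes of accumulation, and subtraction removes autofluorescence.

Setting the heavily mannosylated variant alone to 100%, expect about 20% for that variant with mannan, about 20% for the sparsely mannosylated variant alone, and about 20% for it with mannan. Incomplete competition may leave the blocked, heavily mannosylated variant slightly above the other two.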